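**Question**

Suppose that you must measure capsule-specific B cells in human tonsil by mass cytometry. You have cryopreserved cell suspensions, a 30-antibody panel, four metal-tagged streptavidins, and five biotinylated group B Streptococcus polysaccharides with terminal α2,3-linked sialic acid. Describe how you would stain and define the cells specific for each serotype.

**Model answer**

Identity here depends on a probe whose selectivity in this tissue is unknown. Markers often reach unexamined populations, which are then mistaken for the target. A mouse line used to delete genes in astrocytes, for instance, also affects Schwann cells in tongue nerves.

In fluorescence assays, these polysaccharides stain additional B cells, probably through sialic acid-binding Siglecs, despite lineage exclusion, decoys and double labelling. Metal tags leave the sugar unchanged, so tonsil counts may also run high.

I would give each serotype a unique metal pair and apply 10 µg/mL anti-Siglec-9 before the multimers. Split samples should show whether blocking works in tonsil, with fewer multi-serotype binders and preserved single-serotype populations. I would count only cells bearing exactly their assigned two metals, reporting cross-reactive cells separately.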